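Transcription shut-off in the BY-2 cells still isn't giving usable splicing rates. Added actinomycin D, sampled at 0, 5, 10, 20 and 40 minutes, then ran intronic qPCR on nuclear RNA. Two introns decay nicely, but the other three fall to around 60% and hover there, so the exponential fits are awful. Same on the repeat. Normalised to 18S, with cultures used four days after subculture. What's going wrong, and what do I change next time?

Most likely, those three amplicons detect a stable pool as well as short-lived pre-mRNA, so a curve forced towards zero cannot fit. I would consider these causes in order.

1. The stable pool is RNA, either intron-retaining transcripts or lingering excised introns. On your existing samples, compare an internal amplicon with one crossing an exon-intron boundary. If only the internal signal plateaus, it is probably excised intron (or an embedded snoRNA), and boundary primers are the fix. If both plateau, suspect retention, and check for enrichment in poly(A)-selected RNA. Using urea-washed chromatin or removing poly(A) RNA should reduce that background. Keep the boundary primers either way, since excised introns may remain even on washed chromatin.

2. Genomic DNA is setting a floor, especially if those three signals are weak. This is the quickest check, so first run no-RT controls on the 40-minute samples. They should be at least five cycles later. Otherwise, repeat the DNase treatment in solution.

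3. Shut-off is incomplete, leaving a new steady state. This is unlikely if the well-behaved introns are in the same gene. If they are in different genes, compare your dose with two to three times as much, using fresh, light-protected stock (50 to 100 µg/ml is common for plant cells). A lower plateau implicates the drug.

Next time, sample at 0, 2, 5, 10, 15, 20, 40 and 60 minutes, with a solvent control. Filter and freeze the cells immediately, since splicing continues during handling. Four-day cultures are fine, but check 18S against a stable mRNA or a spike-in, because actinomycin also blocks Pol I and cytoplasmic carryover varies.

Before repeating anything, refit your data as an exponential plus a constant, and report the half-life of the decaying fraction and the plateau separately. That may rescue both experiments, although a drop completed by five minutes gives only an upper limit. These are apparent splicing rates, since they include drug uptake and, for internal amplicons, degradation of the excised intron. If the decaying fraction remains too small to fit, pilot short 5-ethynyl uridine labelling, which excludes the old pool.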